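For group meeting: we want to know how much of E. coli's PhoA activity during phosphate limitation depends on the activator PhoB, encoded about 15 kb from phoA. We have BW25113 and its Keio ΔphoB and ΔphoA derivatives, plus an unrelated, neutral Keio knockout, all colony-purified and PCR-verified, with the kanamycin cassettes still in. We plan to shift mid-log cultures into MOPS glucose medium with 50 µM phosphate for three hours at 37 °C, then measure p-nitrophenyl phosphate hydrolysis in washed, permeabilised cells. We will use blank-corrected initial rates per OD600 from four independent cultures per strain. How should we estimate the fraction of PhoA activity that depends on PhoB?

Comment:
Our ΔphoB strain is a cassette replacement in the first gene of the phoBR operon, so it may also alter expression of PhoR. Could that distort the answer? PhoR controls phoA by setting the phosphorylation of PhoB, and with PhoB absent, having more or less of its kinase should make little difference. A direct effect of the cassette on phoA, 15 kb away in a separate transcription unit, is implausible. That linkage could matter if we were transducing alleles between different backgrounds, but these strains share a parent, and the neutral knockout covers carrying kanamycin resistance.

We also need the cells to become limited, since 50 µM phosphate starts above the few micromolar at which the regulon switches on. That supply supports only a small increase in biomass, roughly a tenth or two of an OD unit, so mid-log cultures should exhaust it well within three hours. The mutant may grow somewhat differently, but rates per OD600 handle that adequately against an induction expected to be a hundredfold or more. Washing removes leftover phosphate that could inhibit the enzyme.

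Then there is the substrate, which other phosphatases can hydrolyse in permeabilised cells. Our ΔphoA strain measures their contribution under the same conditions. It retains PhoB, so its background need not be precisely that of ΔphoB, but at alkaline assay pH any mismatch should be tiny beside induced PhoA. It could upset a fold induction, where the residual is the denominator, yet would barely move the fraction we want.

We will go ahead as planned, subtract the mean ΔphoA rate from both the ΔphoB and BW25113 rates, and report one minus the ratio of corrected mutant to corrected parent. The interval will come from the variation among the four independent cultures per strain, with the neutral knockout shown alongside. We expect a value close to one, and we are confident that the existing strains can support that estimate without further construction or controls.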